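In Aspergillus nidulans with ectopically integrated, alcA-driven Lifeact, the usual derepression on 2% glycerol can slow actin cables about sixfold and make them abnormally long. Colony size can stay normal, with tips only sometimes swollen, so an apparently healthy strain can give badly misleading rates.

The cause is excess Lifeact, which stabilizes cables. The mechanism isn't established, though competition with native actin-binding proteins is possible. The excess may reflect ordinary derepression, or instead multiple copies or a highly active integration site. In either case, lower the expression.

1. Grow hyphae overnight at 28°C in minimal medium with **2% threonine plus 0.01% glucose**. Despite containing inducer, this gives lower expression than glycerol, keeps tips normal and largely restores dynamics. Expect to lose more than nine-tenths of the tip fluorescence. Cables remain visible, and somewhat longer than those labelled with GFP-tropomyosin.
2. Measure the glucose accurately. Omitting it causes swollen tips and extra branching, while 0.1% or more leaves barely any signal.
3. Record movies and measure only cables in focus. One frame every 100–200 ms for 30–60 s is workable.
4. Benchmark against a separate alcA-driven GFP-tropomyosin strain on 2% glycerol, since that marker shows no clear cables in the mixed medium. Two markers in one cell can agree misleadingly, because excess Lifeact stabilizes the cables that both label.

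On glycerol, dynamics are suppressed with both GFP and mRuby fusions of Lifeact. The recipe is known to work in the Lifeact-GFP strain SNT95. Copy number and integration site may shift the best glucose level, but start with the mixture for any similar strain.

If your conclusion depends on absolute rates, compare glycerol with 2% threonine at a few glucose levels around 0.01%. If dimmer cables are faster and shorter, use the dimmest trackable condition. If they stay slow or vanish before speeding up, try a verified single-copy transformant or GFP-tropomyosin.

In general, any actin-binding probe can disturb actin at a high dose, and a promoter setting that suits one probe does not validate another. With other promoters or species, don't assume that this recipe transfers. Use the lowest trackable expression, and confirm important rates at a second dose.

Glycerol remains right for single-copy alcA-driven GFP-tropomyosin at its native locus, where it matches native-promoter expression, and for simply screening Lifeact transformants for fluorescence. For measuring dynamics with Lifeact, keep glycerol only if tips are normal and rates match the reference at clearly different brightness levels. Otherwise, use threonine with trace glucose.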